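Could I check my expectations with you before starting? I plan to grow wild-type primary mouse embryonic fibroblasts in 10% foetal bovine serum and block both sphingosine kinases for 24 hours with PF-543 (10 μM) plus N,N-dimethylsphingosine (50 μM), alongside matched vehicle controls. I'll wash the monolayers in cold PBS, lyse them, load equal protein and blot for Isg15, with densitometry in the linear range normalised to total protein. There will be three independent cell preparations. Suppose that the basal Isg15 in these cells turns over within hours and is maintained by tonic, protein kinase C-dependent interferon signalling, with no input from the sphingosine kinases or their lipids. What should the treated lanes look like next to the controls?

If the sphingosine kinases contribute nothing, blocking them cleanly should leave Isg15 unchanged. That depends on the drugs doing nothing else to the pathway that maintains it, so I would look at the doses. PF-543 inhibits sphingosine kinase 1 at nanomolar concentrations, and 10 μM is generous, but the compound that concerns me is N,N-dimethylsphingosine. Like sphingosine itself, it inhibits protein kinase C, and your basal Isg15 depends on exactly that enzyme.

Would there be enough to matter? Dimethylsphingosine is usually kept to roughly 5 to 10 μM to retain some selectivity, and 50 μM is in the range where protein kinase C inhibition is expected. Serum will bind some of it, which makes the size of the effect hard to predict, but I wouldn't count on that to protect the cells at this dose. The timing also allows a change to show. Once tonic interferon signalling falls, a protein that turns over within hours will be substantially depleted by 24 hours.

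The vehicle controls don't share this effect, and normalising to total protein won't remove it. All three preparations could therefore agree on a result that looks like sphingosine kinase dependence. This dose may also kill or detach many cells, leaving you to blot stressed survivors.

I would test each drug separately, measure viability and check phosphorylation of protein kinase C substrates. To ask about the sphingosine kinases themselves, use a double knockdown or knockout, or pair submicromolar PF-543 with a more selective sphingosine kinase 2 inhibitor, and confirm that the lipid products change.

As planned, expect weaker Isg15 bands in the treated lanes, because dimethylsphingosine inhibits protein kinase C, even though the sphingosine kinases play no part.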